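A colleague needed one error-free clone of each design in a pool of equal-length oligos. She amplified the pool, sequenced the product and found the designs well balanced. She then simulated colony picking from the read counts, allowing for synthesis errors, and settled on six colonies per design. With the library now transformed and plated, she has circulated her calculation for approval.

The simulation describes DNA that had not yet been ligated, transformed or plated. Those steps can deplete designs so severely that tripling the picks adds little. Her estimate could be tens of percentage points high, although some pools clone evenly.

She should reserve picking plates, then sequence plasmids scraped from many more colonies than she will pick. Expected recovery after N picks is the mean of 1 − (1 − u·p·q)^N across designs, with p the scraped frequency (zero if unseen), u the share of pure, readable pilot clones and q their error-free share. A low plateau calls for recloning or resynthesis.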